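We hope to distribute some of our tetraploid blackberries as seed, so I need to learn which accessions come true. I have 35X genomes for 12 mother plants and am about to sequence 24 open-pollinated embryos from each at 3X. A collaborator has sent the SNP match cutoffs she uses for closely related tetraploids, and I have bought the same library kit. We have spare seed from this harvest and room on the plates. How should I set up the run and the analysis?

The usual approach is to adopt those cutoffs and read extra mismatches at maternal homozygous sites as paternal alleles. Its flaw is that background error can depend on genotype. A mother's own DNA may score ten or more points below her relatives' despite identical ploidy, coverage and kit, and her clones would then all look outcrossed. Use the spare wells to measure this.

1. Make one to three independent libraries from every mother's DNA and process them with her embryos at 3X. This matters most. Downsampled deep reads help tune filters but lack variation between libraries. Add known clonal embryos and sexual controls.

2. Retain confident biallelic SNPs supported by at least 10–12 reads, thinned to one per kilobase. Compute percentage match separately at the mother's homozygous and heterozygous sites, with at least 50 of each.

3. Plot replicate scores mother by mother. Those agreeing with the pool can share cutoffs, while any low group needs its own model.

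4. Fit a fifth-percentile quantile regression to the controls for each score, testing coverage and control type as predictors. The fitted values are your cutoffs.

5. Real clones can score slightly below maternal replicates. For groups lacking known clones, subtract the known clones' fifth percentile from the ordinary replicates' fifth percentile, and lower the heterozygous cutoff by that amount.

6. Read the scores together. Passing both suggests a clone, though a selfed unreduced egg could pass too. Failing only the heterozygous cutoff suggests selfing, and failing both suggests outcrossing. Failing only the homozygous cutoff suggests an outcrossed unreduced egg or a genetically similar father.

7. Check odd families and borderline calls against flow cytometric embryo-to-endosperm ratios from your spare seed, because sequencing can miss clones even after recalibration.

Expect about 5% of true clones to fail each cutoff by design. Why some genotypes score low, and how many do, is unknown, so only your replicates can show whether these blackberries are affected.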